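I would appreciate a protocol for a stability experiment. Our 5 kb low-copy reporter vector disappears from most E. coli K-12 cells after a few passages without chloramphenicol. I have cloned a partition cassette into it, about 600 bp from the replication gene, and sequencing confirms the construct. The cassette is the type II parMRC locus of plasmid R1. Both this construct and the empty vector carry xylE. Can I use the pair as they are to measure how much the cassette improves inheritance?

The standard test compares a directly cloned cassette with the empty vector, and its weakness is that some cassettes interfere with the vector itself. That happens with type IA systems, whose ParB can spread for kilobases from parS and silence nearby replication or marker genes. For those, you would flank the cassette with lac operators and put lacIq on the backbone, since operators need abundant LacI to act as roadblocks.

Your locus is type II. ParR forms a compact complex at parC, and ParM filaments push the plasmid copies apart. It encodes no ParB to travel into your replication gene, so use the pair you have.

1. Transform both plasmids into the same strain, and start three independent cultures of each with chloramphenicol.
2. Wash the grown cells in antibiotic-free medium. Plate dilutions on nonselective agar for generation 0.
3. Dilute each culture 1:1,000 into antibiotic-free medium and let it regrow to the same density. Each such passage gives about ten generations. Complete four passages, treating all cultures alike.
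4. Plate on nonselective agar after the second and fourth passages, which correspond to about 20 and 40 generations. Aim for 100 to 300 colonies per plate.
5. Replica plate a sample of the plates onto chloramphenicol. Then spray the originals with catechol, which turns xylE-positive colonies yellow, and confirm that color agrees with resistance.
6. Calculate retention as plasmid-bearing colonies divided by all colonies on the nonselective plate. Report each culture's value along with the mean.

Check that both plasmids start near full retention and that the empty vector is lost as quickly as you expect. If the cassette construct is consistently retained better, you can conclude that it stabilizes this vector in this strain. A qPCR measurement will show whether a change in copy number contributed.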